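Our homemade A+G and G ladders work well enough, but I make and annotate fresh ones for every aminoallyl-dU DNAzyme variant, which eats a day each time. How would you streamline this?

I'd make one large batch of each ladder from the parent construct and reuse it. Remove the piperidine thoroughly and freeze single-use aliquots. Fluorescent ladders keep for months in the dark, whereas phosphorus-32 gives you a few weeks. If you're mapping a shared labelled substrate, that one pair covers every variant.

If the DNAzyme itself is labelled, changes in sequence or aminoallyl-dU content can shift bands, so use the parent only for screening. For exact assignments, prepare matched ladders for all the shortlisted variants in one session. A+G alone usually suffices for a known sequence.

For annotation, keep the gel conditions fixed, save one labelled master image, and have a spreadsheet list each variant's expected bands from the labelled end. Include aminoallyl-dU positions alongside the purines, since it cleaves in both the formic acid and DMS reactions, and check on your master image how strongly those bands show.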